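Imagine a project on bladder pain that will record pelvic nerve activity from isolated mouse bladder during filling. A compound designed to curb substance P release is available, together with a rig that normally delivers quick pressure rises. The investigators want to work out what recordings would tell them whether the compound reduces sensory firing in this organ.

First compare 10 µM aprepitant with vehicle on both the usual ramp and a slow, high-pressure ramp suited to the bladder. Use separate preparations, subtract baseline firing, normalise to a pretreatment reference peak, and compare areas under the pressure-response curves.

The logic runs from receptor to release. If blocking substance P's NK1 receptor leaves firing unchanged, a null result for a release inhibitor tells you little. This happens in healthy mouse colon ex vivo. Neither aprepitant nor cromolyn detectably affects a 100-second ramp to 80 mmHg, yet each cuts about a third from the response to filling at 1 mL/h to 120 mmHg. That pattern isn't established for bladder, hence the comparison.

Why do the ramps differ? Probably the short one ends before much substance P is released, though the greater pressure could be responsible. The decision does not depend on which is right, provided the comparison ramp is both slow and high. If aprepitant inhibits only that ramp, the usual one misses NK1-dependent firing, so test the compound on the slow one.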